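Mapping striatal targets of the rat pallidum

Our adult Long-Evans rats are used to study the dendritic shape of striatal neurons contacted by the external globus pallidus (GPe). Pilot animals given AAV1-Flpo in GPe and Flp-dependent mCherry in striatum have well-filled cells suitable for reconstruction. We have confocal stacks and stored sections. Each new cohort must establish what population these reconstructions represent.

AAV1 can travel retrogradely, and striatum projects massively to GPe. Nevertheless, this preparation appears to label mainly GPe recipients. Other laboratories have had mixed results, so verify it as follows.

1. Inject AAV1-Flpo at 7 × 10^12 vg/mL into GPe to supply the recombinase. Start 1.3 mm behind bregma, 2.9 mm lateral and 5.4 mm below the cortical surface.
2. One week later, inject the reporter into striatum, 1.5 mm anterior, 3.8 mm lateral and 3.6 mm deep. Allow more than two weeks for expression.
3. Give comparison rats 5% FluoroGold at the GPe site at least four days before perfusion. This essential control shows the retrograde pattern, which should be about equally dense in matrix and striosomes.
4. Label GPe axons separately. Their boutons are roughly five times denser in matrix, and that contrast with FluoroGold makes direction testable. Confirm VGAT rather than VGluT1 or VGluT2, because motor cortical and thalamic axons also prefer matrix.
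5. Outline striosomes by mu-opioid receptor staining. Pair each with adjacent matrix of equal area within the reporter's spread, so that viral exposure is comparable.
6. Count somata and calculate matrix/(matrix + striosome) per rat, since animals are the replicates. Values near FluoroGold's suggest retrograde labeling. A strong shift toward matrix supports transsynaptic spread.
7. Calculate (1 − viral fraction)/(1 − tracer fraction). This gives a rough contamination ceiling by treating all labeled striosomal cells as retrograde. It assumes that retrograde AAV1 samples neurons like FluoroGold and that the reporter works equally in both compartments.
8. Check that a constitutive reporter with the same capsid labels striosomes, because viral preference for matrix could mimic success.
9. If the controls agree, report putative GPe recipients, labeled predominantly by anterograde transsynaptic spread. To prove individual inputs, record optogenetic responses with a cesium chloride internal solution. Potassium chloride can miss over half, probably because the synapses are distal.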